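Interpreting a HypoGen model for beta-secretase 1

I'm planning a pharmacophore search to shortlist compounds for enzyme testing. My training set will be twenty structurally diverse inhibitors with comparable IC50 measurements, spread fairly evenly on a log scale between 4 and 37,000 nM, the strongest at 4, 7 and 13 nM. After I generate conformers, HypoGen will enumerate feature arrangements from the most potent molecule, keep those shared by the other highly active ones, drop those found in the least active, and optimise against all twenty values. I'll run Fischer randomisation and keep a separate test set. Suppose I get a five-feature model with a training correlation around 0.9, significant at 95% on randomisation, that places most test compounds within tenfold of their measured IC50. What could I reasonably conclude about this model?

Let's imagine our shortlist disappoints in the enzyme assay and trace back why. Could one compound have dictated the model? HypoGen does start from the most potent molecule, so a binding mode peculiar to it could escape randomisation. But the features must also fit the other highly active compounds, and those at 7 and 13 nM are practically as potent as the leader. With twenty values spread evenly over about four log units, no isolated point is likely to produce a correlation of 0.9. A model peculiar to one molecule should also predict the separate test set poorly, and ours doesn't. We can regard this risk as small.

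What could both checks miss? If our training and test compounds share chemical series, or potency simply tracks size, we could predict them well and still do worse on an unfamiliar library. Structural diversity makes this less likely to explain the whole fit, though some loss of accuracy on new scaffolds is normal. Checking recovery of known actives among property-matched decoys would show how much selectivity we have.

We can reasonably conclude that the model captures a real structure–activity relationship, is unlikely to be a chance fit, and predicts potency to roughly an order of magnitude for comparable chemistry. That makes it suitable for shortlisting compounds as planned. It won't reliably rank close potencies or prove that all five features are actual binding contacts, and our enzyme tests will establish which hits are inhibitors.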